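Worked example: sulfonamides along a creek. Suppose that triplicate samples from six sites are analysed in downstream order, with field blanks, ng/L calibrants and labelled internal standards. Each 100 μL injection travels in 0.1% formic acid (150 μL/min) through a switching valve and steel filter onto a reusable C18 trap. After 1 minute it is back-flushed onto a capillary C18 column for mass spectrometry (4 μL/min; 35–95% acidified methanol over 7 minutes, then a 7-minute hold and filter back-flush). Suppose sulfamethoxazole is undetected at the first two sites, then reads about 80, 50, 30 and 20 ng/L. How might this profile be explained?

I notice that a sudden high reading followed by a steady decline could come from either the creek or instrument memory, because injection order follows the stream. So I follow a sulfamethoxazole molecule through the run. In dilute formic acid it is mostly neutral and fairly polar, with little reason to stick to the valve or steel. It spends about a minute on the trap, is back-flushed off in methanol, and elutes during the gradient. Any stragglers then face seven minutes of 95% methanol, in which C18 barely retains them, and the filter gets its own flush.

For carryover to produce 50 after 80, about 60% would have to reappear in the next run, and it would have to persist across triplicates that would themselves fall steeply. I would expect roughly a percent or less, or under 1 ng/L here. Carryover also cannot create the first 80 after two clean sites, and field blanks run after positive samples or calibrants would expose memory that large.

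Might the molecule wash through the trap or ionise poorly in downstream water? Its labelled counterpart would experience the same conditions, so the ratio should largely cancel either effect, leaving nothing near a fourfold trend.

I read the profile as real. Sulfamethoxazole enters between sites two and three, plausibly from wastewater effluent, septic leakage or a contaminated tributary, and then declines downstream through dilution and mixing, perhaps with some degradation. Flow measurements or a conservative wastewater tracer would distinguish dilution from actual removal.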